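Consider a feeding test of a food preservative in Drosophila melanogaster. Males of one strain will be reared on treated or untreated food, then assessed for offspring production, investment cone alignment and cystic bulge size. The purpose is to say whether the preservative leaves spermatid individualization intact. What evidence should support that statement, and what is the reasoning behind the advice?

None of the three planned measurements shows the membrane around a finished spermatid. The method follows from what each one does record.

A cyst begins individualization with 64 connected spermatids. Cones travel along them, displaced cytoplasm gathers in a bulge, and each cell is left in its own membrane. Cone and bulge images record that work under way. Offspring show that some sperm function. Neither gives the share of cysts completed correctly.

All three signs can in fact be present with only about half the cysts normal. The reasons are less well known than the fact. The successful cysts may provide enough sperm, but that is only a possible explanation, and why the cones can look normal is unknown. The full combination is known in one mutant, and fertility despite many bad cysts in several caspase-pathway lines. It is not established for dietary exposure, so these flies need a direct check.

1. Because many defects are visible, screen with phalloidin and active DRICE staining, outlining bulges with AXO49 if the DRICE signal is absent.
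2. Because a pass leaves the outcome unseen, examine treated and untreated males by electron microscopy. Take at least two to three testes per group. Rearing at 25°C and sampling at two to four days old works.
3. Because immature spermatids normally share cytoplasm, select central cysts with differentiated mitochondrial derivatives.
4. Because success requires separation, check for a membrane around each of the 64 cells.
5. Because enclosed cells can keep large fingers of cytoplasm, score removal on its own.
6. Because delayed cysts, or those cut ahead of their cones, can imitate failure, score untreated males identically.

A clear excess of either fault in treated males should be reported as a defect, regardless of offspring. Otherwise, supply the counts and conclude that no large defect was found, adding males if a small one matters. Lacking electron microscopy, confine the statement to fertility and cone appearance.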